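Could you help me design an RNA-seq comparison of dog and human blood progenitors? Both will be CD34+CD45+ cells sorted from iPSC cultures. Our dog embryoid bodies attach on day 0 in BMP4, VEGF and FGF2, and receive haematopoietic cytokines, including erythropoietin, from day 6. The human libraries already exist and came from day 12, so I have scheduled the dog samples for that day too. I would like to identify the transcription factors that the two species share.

Move the dog collection to about day 7 before planning the analysis. Canine double-positive cells emerge on days 6–7 and can disappear by day 9, so day 12 offers abundant, increasingly erythroid floating cells but may leave you nothing to sequence. Because this timing has little replication, stain your line daily on days 5–9 and collect when viable count multiplied by double-positive fraction peaks. Then match the species by stage and colony potential. The dog cells appear primitive, so a difference in developmental programme could otherwise pass for a species difference.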